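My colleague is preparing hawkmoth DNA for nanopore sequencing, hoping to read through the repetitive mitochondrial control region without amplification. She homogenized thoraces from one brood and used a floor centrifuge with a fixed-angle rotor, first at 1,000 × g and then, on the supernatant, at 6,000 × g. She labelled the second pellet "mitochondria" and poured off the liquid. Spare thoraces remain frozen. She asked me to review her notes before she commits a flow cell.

The fraction she wanted probably went down the sink. Moth thorax homogenates retain substantial nuclear DNA after 1,000 × g, and it collects in the 6,000 × g pellet. She should expect no improvement over total DNA from that tube, and perhaps a loss. Neither a larger centrifuge nor longer reads changes this. I recommend repeating the preparation as follows, with all spins at 4 °C for 10 minutes.

1. Dounce the spare tissue in chilled 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, using 1 mL per three thoraces. Hold back a sample as the baseline.
2. Remove cuticle at 1,000 × g and divide the supernatant four ways.
3. Run the portions at 2,000, 4,000, 6,000 and 8,000 × g. The likely choice is 6,000 × g, since weaker spins tend to separate poorly and stronger ones also take mitochondria. That setting rests on a single species in a microfuge, so her moth and rotor need their own check.
4. **Move each supernatant to a clean tube and spin at 13,000 × g.** These pellets are the candidates for sequencing.
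5. Extract the baseline and both pellets from each portion, then run qPCR for one mitochondrial and one single-copy nuclear locus. She can include her original preparation too.
6. Compute ΔCt = Ct(nuclear) − Ct(mitochondrial), then E = 2^(ΔCt of pellet − ΔCt of baseline). Select the force giving the greatest final enrichment with sufficient DNA. An unamplified library may require more tissue from the brood.

If p is the mitochondrial share of sequence from untreated tissue, she can anticipate about Ep/(1 − p + Ep), counted in bases because her reads vary in length. That forecast may be optimistic, so a short pilot should precede the full run. Even a good preparation may yield mostly non-mitochondrial sequence.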